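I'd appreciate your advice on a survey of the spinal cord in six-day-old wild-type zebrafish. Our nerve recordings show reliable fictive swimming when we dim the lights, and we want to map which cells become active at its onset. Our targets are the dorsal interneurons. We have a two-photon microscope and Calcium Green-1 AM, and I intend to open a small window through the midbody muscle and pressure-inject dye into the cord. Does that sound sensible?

Yes, it does. Opening the muscle is a concern when you want dye confined to motor neurons. For that purpose, an hour's bath on skinned but otherwise intact muscle is enough, apparently because their axons take it up there. You are after interneurons, which send no axons into muscle, so direct delivery to the cord is appropriate.

Under anesthesia, expose one or two segments. Prepare the dye in Pluronic/DMSO, dilute it in saline and filter it, then inject through a fine pipette with brief, gentle pulses, stopping if the tissue swells. Allow about an hour in darkness for loading. Rinse, paralyze and wash out the anesthetic.

Place the nerve electrode at an undisturbed cleft a few segments away, and confirm that dimming still evokes swimming. Image the dorsal cord, subtract background and align each cell's ΔF/F to the first nerve burst. Check a cell-free region for artifacts from the lighting change.

Injection labels mixed cell types, so record each soma's size and position, and set aside the large dorsal cells that may be Rohon-Beard sensory neurons.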